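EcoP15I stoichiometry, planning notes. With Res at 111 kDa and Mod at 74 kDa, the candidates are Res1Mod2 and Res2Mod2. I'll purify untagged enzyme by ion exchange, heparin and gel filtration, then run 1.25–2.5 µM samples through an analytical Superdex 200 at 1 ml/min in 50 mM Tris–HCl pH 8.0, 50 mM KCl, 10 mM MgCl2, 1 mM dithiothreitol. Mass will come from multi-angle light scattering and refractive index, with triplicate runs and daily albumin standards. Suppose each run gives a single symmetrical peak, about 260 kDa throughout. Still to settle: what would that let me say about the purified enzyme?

I get 259 kDa for Res1Mod2 and 370 kDa for Res2Mod2. Light scattering gives mass independently of shape and, checked against albumin, should be good to roughly 5%, or 13 kDa. Reading 370 as 260 would take a 30% error, far beyond plausible variation in refractive index increment or calibration. The signal is also adequate, since I am loading roughly 0.3–0.65 mg/ml of a large protein.

Could Res2Mod2 shed a Res on the column? I would expect roughly five- to tenfold dilution, leaving a few hundred nanomolar at the peak, and about 10–15 minutes in transit on a standard column. That is enough time for a weak complex to dissociate, so I need to consider what I would see. With a dissociation constant near those concentrations, rapid exchange would give a trailing peak whose mass changes with concentration and loading, while slow exchange would give a shoulder or separate peaks. If dissociation were complete, the released Res would make up 30% of the protein and should appear as a substantial later peak at 111 kDa. Even if it somehow co-eluted, the weight-average mass would be about 215 kDa. One symmetrical peak at 260 kDa throughout fits none of these.

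A weakly held second Res could have been lost during purification, and I cannot exclude that from these runs. However, that concerns what exists in the cell, and would not change the composition of the material in my tube.

I could therefore say that the purified enzyme is a homogeneous Res1Mod2 heterotrimer in this buffer, at the submicromolar to low micromolar concentrations examined, with no appreciable Res2Mod2. The result would not address whether two such enzymes associate transiently on DNA during cleavage.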